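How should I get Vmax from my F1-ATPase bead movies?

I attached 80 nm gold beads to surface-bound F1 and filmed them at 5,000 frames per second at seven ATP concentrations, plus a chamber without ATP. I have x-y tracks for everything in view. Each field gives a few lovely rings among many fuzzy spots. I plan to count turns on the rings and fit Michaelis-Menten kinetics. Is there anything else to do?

Best answer: Bring back the fuzzy spots, which may include most of your rotors. Clear rings can be disproportionately slow, lowering Vmax by perhaps a fifth while Km and the fit look normal. Counting turns on fuzzy tracks also reads low, because noise carries points across the center and loses revolutions. Use spectra both to choose beads and to measure them.

Remove bead pairs and tracks that jump between beads. Compute the two-sided power spectrum of x + iy, with F the power in the motor's direction and R the reverse. Score each bead as sum(F − R)/sum(F + R), summing from 10 Hz or 5% of the typical speed, whichever is lower, to 2,500 Hz.

Fit a Gaussian to F − R for the longest spinning stretch. Its center is revolutions per second. Start by requiring scores of at least 0.15 overall and 0.2 while spinning, with the Gaussian holding at least 80% of the difference area. Tighten until almost no ATP-free beads pass, then average by concentration and fit.

Evidence on the bias's size is thin, so compare spectral speeds between your rings and your other rotors.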